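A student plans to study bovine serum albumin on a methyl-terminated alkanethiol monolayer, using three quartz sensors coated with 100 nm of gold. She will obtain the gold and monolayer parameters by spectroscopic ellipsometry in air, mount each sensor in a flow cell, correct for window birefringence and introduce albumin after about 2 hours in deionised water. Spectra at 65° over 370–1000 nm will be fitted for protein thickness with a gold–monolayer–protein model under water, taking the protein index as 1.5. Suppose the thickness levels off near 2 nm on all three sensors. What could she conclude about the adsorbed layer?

Ellipsometry measures polarisation changes on reflection, so a film's fitted thickness depends on the substrate model beneath it. Immersion would bias the result if it altered the gold, but 100 nm of gold is opaque, inert and here covered by a dense hydrophobic monolayer. Water's refractive index is already modelled, and two hours allows the cell to settle, so the constants obtained in air should serve.

She can conclude that albumin reproducibly forms a layer with an effective thickness near 2 nm at index 1.5, roughly 1.8 mg/m². Since albumin is roughly 4 nm across its short dimension, this is consistent with a single layer of loosely packed or flattened molecules.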